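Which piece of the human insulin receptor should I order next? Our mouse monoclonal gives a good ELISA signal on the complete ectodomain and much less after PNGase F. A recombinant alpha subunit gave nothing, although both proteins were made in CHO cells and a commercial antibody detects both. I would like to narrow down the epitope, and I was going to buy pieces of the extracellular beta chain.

Order the individual domains from both chains. A blank subunit can contain a domain that binds well alone, even when both come from CHO cells. This is known from only a few antibodies, but one side-by-side plate checks yours. Your commercial control vouches only for its own epitope.

Given the PNGase F result, take any reactive domain and disable each N-glycosylation site in turn, complex-type ones too. Then put the damaging mutations, separately and together, into the complete ectodomain. That last check matters because an antibody can use sugars on a fragment that are dispensable on the whole receptor.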